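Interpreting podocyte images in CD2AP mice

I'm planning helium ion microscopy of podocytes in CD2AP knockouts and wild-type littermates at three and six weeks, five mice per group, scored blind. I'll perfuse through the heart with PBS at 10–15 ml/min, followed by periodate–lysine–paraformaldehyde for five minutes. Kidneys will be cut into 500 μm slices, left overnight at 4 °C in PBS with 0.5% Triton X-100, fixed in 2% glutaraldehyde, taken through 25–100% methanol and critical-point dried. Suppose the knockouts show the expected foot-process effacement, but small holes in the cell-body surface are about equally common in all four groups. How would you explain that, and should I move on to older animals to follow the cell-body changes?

Holes that are equally common regardless of genotype or age make me look for something every kidney went through. Helium ion microscopy images the outermost surface, so I need the plasma membrane to have survived preparation.

The step that stands out is the night in 0.5% Triton X-100. At that point the tissue has had only five minutes of periodate–lysine–paraformaldehyde, which crosslinks protein lightly and does little to retain lipids. That is ample detergent and time to extract membranes, especially near the slice faces, where the glomeruli will be imaged. Glutaraldehyde afterwards will simply preserve the damage. Foot processes can keep their outlines because they are supported by actin, so convincing effacement would not show that the membrane is intact.

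I also wonder about perfusion pressure, methanol and drying. The flow is fairly brisk for a mouse and could distend capillaries or cause blebs, while dehydration and drying can shrink or crack cells. But these steps routinely leave continuous podocyte surfaces in well-fixed tissue, so I rank them well below the detergent. Some pits could be real endocytic openings, although I could not distinguish those on an extracted surface.

My reading is that the holes are most likely Triton artefacts, and their equal frequency does not show that knockout cell bodies are normal, since extraction could erase or swamp a real difference. I would not move to older animals yet, particularly as these knockouts usually die of renal failure at around six to seven weeks. I would first split slices from the same kidneys between immediate glutaraldehyde fixation, overnight PBS alone and overnight Triton, then dry them together. I expect the holes to be largely confined to the Triton slices. If so, I would drop the detergent, perfuse with a glutaraldehyde-containing fixative and reassess the cell bodies at three and six weeks.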